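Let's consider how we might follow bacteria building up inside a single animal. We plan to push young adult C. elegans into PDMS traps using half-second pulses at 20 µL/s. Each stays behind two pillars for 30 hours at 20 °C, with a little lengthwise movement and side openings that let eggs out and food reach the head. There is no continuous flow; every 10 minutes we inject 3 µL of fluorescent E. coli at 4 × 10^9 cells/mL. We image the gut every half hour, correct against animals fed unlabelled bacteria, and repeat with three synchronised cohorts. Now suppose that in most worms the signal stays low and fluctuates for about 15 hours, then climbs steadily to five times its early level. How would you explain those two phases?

Let's draw the gut as a tube with an input and two exits. Bacteria enter through the pharynx, where the grinder breaks most of them, and are then digested or expelled. A feeding young adult defecates roughly once a minute, so the contents turn over within minutes. While clearance keeps pace, each image catches only recent meals at an arbitrary point in that cycle, giving a low, jumpy signal. A sustained climb means that arrival of intact cells, plus any growth, has overtaken removal.

Could the trap be causing that by starving or stressing the worms? Each injection brings about 12 million cells, while a worm eats perhaps thousands to tens of thousands in ten minutes, and the head has access to them. Underfeeding would also tend to lower the signal. To produce the rise alone, confinement would have to seriously impair defecation or cause internal hatching in most animals. With room to move and an outlet for eggs, that seems unlikely, although milder stress could shift the onset.

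We might also wonder about rising intestinal autofluorescence, but the animals fed unlabelled bacteria age under the same conditions, so our correction accounts for that.

So we would read the first phase as transit, with grinding, digestion and defecation balancing intake, and the second as net accumulation, probably early colonisation. As the adults get older, some cells survive the grinder, persist in the lumen and may divide. Fivefold in 15 hours corresponds to a net doubling roughly every six to seven hours, which needs only a small retained population, though the curve cannot separate growth from retention. We would take 15 hours as the onset under these conditions. To confirm that the late signal is a resident population, we could switch to unlabelled food: it should persist, whereas the early signal should wash out quickly.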